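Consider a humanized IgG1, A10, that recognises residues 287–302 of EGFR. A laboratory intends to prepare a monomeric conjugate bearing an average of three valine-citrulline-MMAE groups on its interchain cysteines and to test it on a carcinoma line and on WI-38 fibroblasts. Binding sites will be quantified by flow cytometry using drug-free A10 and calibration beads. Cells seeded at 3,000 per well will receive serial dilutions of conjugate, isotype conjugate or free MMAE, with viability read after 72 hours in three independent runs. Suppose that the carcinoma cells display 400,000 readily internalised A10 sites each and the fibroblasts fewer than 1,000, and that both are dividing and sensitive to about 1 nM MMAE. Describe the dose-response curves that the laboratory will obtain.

Your site count uses drug-free A10, so the first thing to consider is whether reduction and conjugation change its binding. The interchain cysteines lie at the hinge and the heavy–light chain junction, well away from the antigen-binding loops, and the chains stay associated noncovalently. With three drugs per antibody and a monomeric product, little affinity should be lost. Even a twofold loss would only shift the curve modestly, whereas erasing selectivity would take orders of magnitude.

The linker and payload also have side effects. They add hydrophobicity, cells take up some conjugate by pinocytosis, and traces of free MMAE may remain or be released in the medium. At 100 nM conjugate, just 0.3% free payload gives about 1 nM MMAE. This can matter at the top of your dilution series, but is negligible around 1 nM conjugate, and the isotype control reports the general nonspecific effect.

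Compare that with targeted delivery. One round of internalisation at 400,000 sites brings in roughly a million MMAE molecules, or around 1 µM in a 2 pL cell, so partial occupancy should suffice. A fibroblast receives at least 400-fold less, nominally a few nanomolar at most. That is not equivalent to bathing it in 1 nM drug, which provides a continuous supply that accumulates on tubulin.

You should therefore see a strong sigmoidal fall in carcinoma viability with the A10 conjugate, with an IC50 of very roughly 0.03–1 nM, depending on affinity and processing. WI-38 should stay near control viability across that range and decline only at around 100 nM or above, much like both lines given isotype conjugate. Free MMAE should give similar curves in both, centred near 1 nM. The curves may level off above zero because some cells are arrested but still alive at 72 hours. Expect a selectivity window of roughly a hundredfold or more.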